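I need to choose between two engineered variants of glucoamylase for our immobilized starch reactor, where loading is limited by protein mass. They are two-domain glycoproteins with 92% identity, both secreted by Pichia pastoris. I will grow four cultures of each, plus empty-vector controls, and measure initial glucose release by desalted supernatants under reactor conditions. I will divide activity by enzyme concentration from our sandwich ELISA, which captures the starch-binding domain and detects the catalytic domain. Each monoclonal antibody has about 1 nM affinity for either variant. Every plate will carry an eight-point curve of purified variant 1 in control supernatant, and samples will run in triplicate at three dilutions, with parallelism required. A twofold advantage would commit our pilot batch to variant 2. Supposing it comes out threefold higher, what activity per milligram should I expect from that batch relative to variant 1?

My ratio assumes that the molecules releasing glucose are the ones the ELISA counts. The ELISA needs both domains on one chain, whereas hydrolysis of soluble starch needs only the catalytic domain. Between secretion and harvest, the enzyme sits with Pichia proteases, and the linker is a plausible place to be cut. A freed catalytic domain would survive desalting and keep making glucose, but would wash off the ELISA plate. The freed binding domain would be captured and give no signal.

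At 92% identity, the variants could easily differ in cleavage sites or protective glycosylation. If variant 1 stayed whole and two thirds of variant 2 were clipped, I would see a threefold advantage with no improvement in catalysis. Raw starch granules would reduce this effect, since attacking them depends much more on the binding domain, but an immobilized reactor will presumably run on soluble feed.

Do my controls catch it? They would miss any error that undercounts variant 2 by a constant factor, because that preserves both parallelism and agreement between cultures. Clipping is only one way to get such an error. My sole standard is variant 1, and nothing shows that equal masses of the two give equal signals in the assembled sandwich. Affinity for each antibody separately doesn't establish that, since capture might alter the shape or accessibility of the other domain differently in each glycoprotein. Even fully intact variant 2 could read at a third of its concentration and appear three times as active.

I would treat the threefold advantage as unverified, with equal or lower true activity still possible. The decision needs a mass that doesn't depend on these antibodies. I will purify a little of each variant by the intended pilot route, check purity and clipping on a gel, and measure activity under reactor conditions against mass from A280. I will expect that ratio from the batch before immobilization, and commit to variant 2 only if it reaches twofold.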